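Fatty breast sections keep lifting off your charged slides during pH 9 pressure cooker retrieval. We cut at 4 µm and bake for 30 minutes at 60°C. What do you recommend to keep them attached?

Your short bake is the first thing I would change. Drain sections upright, dry overnight at 37°C, then bake for one to two hours at 60°C. Fatty sections have little protein to grip the glass, and trapped water lifts them during heating. Use fresh slides and a distilled water bath without gelatin or adhesive, which interferes with charged surfaces.

The next suspect is harsh retrieval. Try the same pH 9 buffer in a water bath or steamer at 95 to 97°C for 20 to 30 minutes, cool in the buffer for 20 minutes, and rinse gently. If you keep the cooker, let the pressure fall naturally, since venting makes the buffer boil.

If blocks feel greasy or sections spread apart on the bath, the fat is probably underprocessed. Reprocess those blocks, and fix future specimens as 3 mm slices for 24 to 48 hours before a longer processing schedule.

To tell these apart in one experiment, take four sections from a troublesome block and test both bakes with both retrieval methods, including positive controls to check staining. If all four lift despite good processing, use a high-adhesion slide such as TOMO, or citrate at pH 6 if your antibody tolerates it. Revalidate any retrieval change for clinical ER, PR or HER2 testing.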